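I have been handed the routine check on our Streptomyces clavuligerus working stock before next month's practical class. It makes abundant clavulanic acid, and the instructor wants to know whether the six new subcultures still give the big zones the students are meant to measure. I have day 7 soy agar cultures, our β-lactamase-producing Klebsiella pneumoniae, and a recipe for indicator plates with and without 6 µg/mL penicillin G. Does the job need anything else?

The usual approach is to read plugs at 6 µg/mL, and its flaw is that weak inhibitors can go unseen, probably because partly inhibited enzyme still clears so little penicillin. If I were scoring unknown isolates as negative, I would need 60 µg/mL too. But I am only checking that a known strong producer still gives big zones, and the low dose is adequate for that. I will follow the recipe as written, compare each zone with the penicillin-free plate, and pass on the subcultures that give large penicillin-dependent zones.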